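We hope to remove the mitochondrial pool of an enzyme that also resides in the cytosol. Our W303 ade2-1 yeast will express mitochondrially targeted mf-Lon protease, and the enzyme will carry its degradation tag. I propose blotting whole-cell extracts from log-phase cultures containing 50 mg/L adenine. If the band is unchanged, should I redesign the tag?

Keep the tag for now. In this background, mf-Lon visibly removes overexpressed tagged mitochondrial GFP only under adenine shortage. Should your enzyme share that dependence, your medium would conceal a working system. Its cytosolic pool can also mask loss.

Divide high-adenine cultures, with and without protease, between 50 and 2 mg/L adenine, keeping glucose equal. Isolate mitochondria about four hours later. To remove external protein, suspend 300 µg in 40 µL of 0.6 M sorbitol, 20 mM HEPES pH 7.4, and add 5 µL of 0.5 mg/mL proteinase K. After 10 minutes on ice, stop with 5 µL of 100 mM PMSF, wash and blot.

Compare against the matching protease-free lanes. Depletion confined to low adenine lets you time the knockdown by withdrawal. Depletion in both means high adenine is no off state, so use protease-free and protease-only controls. If neither shows depletion, test the GFP reporter and confirm genotype, protease expression and tag.

The scientist asks, "Does anyone know why adenine matters?"

The expert replies, "The mechanism is an open question, and high adenine hasn't been shown to turn the protease off. You can read this comparison whatever the cause, so set up all four cultures."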